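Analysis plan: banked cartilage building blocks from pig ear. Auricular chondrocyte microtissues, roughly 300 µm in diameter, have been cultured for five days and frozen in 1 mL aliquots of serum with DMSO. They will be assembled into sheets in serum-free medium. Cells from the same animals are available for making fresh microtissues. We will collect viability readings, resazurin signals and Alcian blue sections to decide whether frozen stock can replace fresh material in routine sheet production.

Rationale. The decision depends on how the stock leaves its freezing medium. Direct transfer to serum-free medium can kill surface cells, probably because the osmotic pressure supplied by protein collapses. The resulting glycosaminoglycan-poor seams persist through fusion, so testing only that route could make us reject a usable bank.

Primary preparation. Vials will be thawed at 37 °C, and all solutions will be warm. Each aliquot will be washed in 10 mL of DMSO-free medium containing 90% serum, removing cryoprotectant while protein remains high. Microtissues will then spend five minutes in 50% serum and five minutes in 10% serum before being washed and resuspended in serum-free chondrogenic medium.

Comparators. Directly diluted and never-frozen groups will be matched to this group for animal and culture age. All will fuse at 2% oxygen, since 20% would introduce a second cause of pale joints.

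Early outcome. Confocal live/dead imaging, checked against an ethanol-killed control, will score surface and core separately. Overall viability will not determine acceptance. Assuming uniform density, the fraction of cells within depth t of the surface is 1 − (1 − t/R)³, where R is the radius. Complete death of our outer 10 µm would therefore leave about 81% alive. Resazurin will be supporting information only, as it can decline after thawing despite high viability.

Main outcome. On day fourteen, we will inspect interfaces and divide Alcian blue-positive area by total tissue area, comparing groups within each animal.

Decision. The bank will be accepted if stepwise-washed sheets have living surfaces at assembly and approach fresh sheets in staining and continuity. Batches with dead surfaces will be recorded and replaced where possible.

Limits. Prior evidence is preliminary and may not transfer to pig ear, so we will estimate the effect ourselves. A benefit would not prove an oncotic mechanism, because extra washes also change DMSO removal.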